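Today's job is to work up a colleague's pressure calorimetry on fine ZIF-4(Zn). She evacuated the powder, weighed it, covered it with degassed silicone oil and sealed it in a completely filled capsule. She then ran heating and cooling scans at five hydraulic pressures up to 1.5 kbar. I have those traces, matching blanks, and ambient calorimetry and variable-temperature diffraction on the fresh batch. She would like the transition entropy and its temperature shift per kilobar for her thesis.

Can the fresh measurements serve as my reference? They would fail if a compressed gas had entered the pores, since that can shift the transition lastingly and turn much of the powder inactive within hours. Her capsule held silicone oil, which stays outside the pores. ZIF-4 is reported to remain reversible in it up to about 4 kbar, comfortably above her range. I can treat this as one material throughout and do the ordinary workup.

First, I'll subtract the matching blank from each trace, apply the calibration for that pressure and draw a baseline under the peak. I'll read onset temperatures the same way everywhere, keeping heating and cooling separate because of hysteresis.

Second, I'll divide the excess heat flow by the scan rate to get dQ/dT, then integrate (1/T)(dQ/dT) over the peak. Dividing by the dry powder mass, without the oil, gives ΔS(total).

Third, I'll use her existing diffraction to see whether any of the batch fails to transform, as can happen even in fresh powder. If f is the mass fraction that does transform, ΔS(active) = ΔS(total)/f. The same f serves for all her runs, and I'll list both entropy values.

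Fourth, I'll plot transition temperature against pressure, including the fresh ambient point, and fit each branch. If the residuals show curvature, I'll quote a local slope with its pressure range.

Fifth, I'll compare the low-pressure slope with dT/dp = Δv/ΔS(active), taking the specific volume change Δv from her lattice parameters. With Δv in m³/kg and entropy in J/K/kg, the result is in K/Pa, so I multiply by 10⁸ for K/kbar.

Finally, I'll vary the baselines and integration limits to estimate uncertainties, then send her the table and plot. The files she gave me are enough to finish the job.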